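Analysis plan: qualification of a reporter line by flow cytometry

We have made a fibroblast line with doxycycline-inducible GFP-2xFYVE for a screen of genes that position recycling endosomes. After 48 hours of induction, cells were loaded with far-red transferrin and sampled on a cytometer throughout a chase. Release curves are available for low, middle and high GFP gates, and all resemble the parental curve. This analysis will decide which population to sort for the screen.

Acceptance will depend on imaging Rab11a in each gate. By sequestering PI3P, the reporter can abolish the pericentriolar compartment much as Vps34 inhibition does. Transferrin release remains normal, so total fluorescence on a cytometer cannot reveal the loss. The low gate receives no exemption.

Sorted cells will be replated beside parental, GFP-only and double C215S controls, given transferrin for 45 minutes, and stained for Rab11a and γ-tubulin. Confocal stacks will be divided into a juxtanuclear zone (a 90-degree sector towards the centrosome, half a nuclear diameter deep), a subnuclear zone and the periphery.

The primary outcome is each zone's background-corrected Rab11a divided by the cell total. The secondary outcome is three-dimensional Manders overlap of transferrin with Rab11a. Both will be plotted against GFP intensity. Parental cells given 3 µM VPS34-IN1 for an hour will provide a dispersed reference, with up to three quarters of Rab11a expected peripherally.

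A gate passes only if it matches the unperturbed controls. Shorter induction is unproven and would need the same assessment. If nothing passes, the screen will use antibody staining of parental cells.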